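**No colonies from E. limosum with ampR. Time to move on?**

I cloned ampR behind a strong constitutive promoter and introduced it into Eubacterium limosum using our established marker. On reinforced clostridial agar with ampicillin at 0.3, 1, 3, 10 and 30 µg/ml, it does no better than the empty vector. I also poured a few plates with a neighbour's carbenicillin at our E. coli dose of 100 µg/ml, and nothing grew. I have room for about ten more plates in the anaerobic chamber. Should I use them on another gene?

Spend them on lower doses of carbenicillin. In E. limosum, ampR can select with that drug even when ampicillin plates show nothing, but 100 µg/ml is enough to inhibit the marked cells too. The useful range is roughly 15–25 µg/ml, so copying your 10 and 30 steps could also miss it.

Pour six plates at 5, 10, 15, 20, 25 and 35 µg/ml, plus one without drug. Streak ampR cells on one half of each and empty-vector cells on the other. Your window runs from the first dose that clears the control to the last that supports ampR. If they disappear together, try finer steps just underneath.

Use the remaining plates for fresh transformants and a no-DNA control, probably at 20–25 µg/ml, and check colonies for the plasmid. This matters because thick streaks can flatter a marker, and the suggested range rests on thin, mostly qualitative evidence.

Also titrate both drugs in broth tubes, where a few µg/ml of ampicillin may be selective. Keep separate conclusions for each drug and medium, and move on only if none meets your needs.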